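When does a negative result say more about delivery than about the specimen? In rat brain sections, an antibody used to outline blood vessels often misses the stretches most tightly sheathed by neighboring cells. The sheath possibly blocks it, so a gap in staining need not be a gap in the vessel.

In fungal spectroscopy, a dissolved radical should strengthen the signal from cell walls. Steeping intact fungus can do nothing, however long it lasts, while grinding it in the solution succeeds. Here too, closely packed material probably separates agent from target.

**Exercise**

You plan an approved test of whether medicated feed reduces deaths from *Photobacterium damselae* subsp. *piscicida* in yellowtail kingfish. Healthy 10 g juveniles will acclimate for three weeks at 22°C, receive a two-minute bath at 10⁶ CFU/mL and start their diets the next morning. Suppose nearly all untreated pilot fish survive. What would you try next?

**Solution**

The plan relies on soaking a whole, undamaged body. If its outer layer admits little, it will seem insensitive however vulnerable its interior is. The bacterium takes the place of the antibody or radical, with skin and mucus as the probable obstacle. You could wrongly dismiss the isolate as harmless, or the feed as useless when it had little infection to treat.

Raising the concentration is unlikely to rescue the test, because intact kingfish die infrequently and unpredictably after short baths even at 10⁷ CFU/mL. A standard entry wound produces a dose response, though support is thin enough to warrant another pilot.

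Once wounding is approved, anesthetize the fish, make a single 1–2 mm tail cut and bathe them promptly. Test 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL with about 20 fish each, plus intact comparisons, and choose the dose giving 60–80% mortality. Marked groups can ordinarily share tanks, since uninjured fish seldom catch this infection. Yours must eat different feeds, so give each diet replicate tanks and cut every fish identically.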